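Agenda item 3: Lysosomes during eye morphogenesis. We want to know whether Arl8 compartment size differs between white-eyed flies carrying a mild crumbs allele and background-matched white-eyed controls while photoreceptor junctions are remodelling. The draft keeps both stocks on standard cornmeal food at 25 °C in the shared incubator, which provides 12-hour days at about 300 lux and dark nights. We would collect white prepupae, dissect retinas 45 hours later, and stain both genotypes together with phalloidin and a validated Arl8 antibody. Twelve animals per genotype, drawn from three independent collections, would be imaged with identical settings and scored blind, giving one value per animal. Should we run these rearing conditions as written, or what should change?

The animals first spend several days as larvae on cornmeal food. Nutrition and crowding can alter lysosomes, but both stocks share the food and incubator, and three independent collections spread the influence of any unusual vial. Feeding has ended by the white prepupal stage, which is brief enough to reset the clock accurately even if the mutant larvae develop more slowly.

The pupae then spend 45 hours under the light cycle. This wait deserves attention because crumbs photoreceptors are vulnerable to light-dependent degeneration, and white eyes lack screening pigment. That damage, however, depends on rhodopsin activation and turnover in mature photoreceptors. At 25 °C, 45 hours is a little under halfway through pupal development, when junctions are remodelling but substantial Rh1 expression is still roughly a day away. There is therefore little opportunity for 300 lux to load lysosomes with internalised rhodopsin. Darkness or carotenoid-free food would guard against a process that has not begun.

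At dissection, selective loss would matter if the worst affected retinas disintegrated and were never scored, but a mild allele sampled before degeneration gives little reason to expect that. Daily rhythms are also an unlikely source of bias when animals of the same age are processed together under one lighting schedule.

During fixation, washing and staining, shrinkage or extraction could change apparent Arl8 compartment size, but joint processing exposes both genotypes alike. Phalloidin locates the photoreceptors, identical imaging and blind scoring protect the measurement, and one value per animal avoids counting individual compartments as independent replicates.

Run the rearing conditions as written, with standard cornmeal food, 25 °C and 12-hour days at about 300 lux. Confidence is high that they suit this comparison, because the retinas are sampled well before the light sensitivity of crumbs photoreceptors should develop.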